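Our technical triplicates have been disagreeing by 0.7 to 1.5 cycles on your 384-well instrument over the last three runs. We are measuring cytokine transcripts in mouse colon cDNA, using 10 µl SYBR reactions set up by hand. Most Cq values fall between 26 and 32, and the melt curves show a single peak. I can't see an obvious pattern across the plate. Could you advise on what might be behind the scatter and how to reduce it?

The likeliest cause is small-volume pipetting, especially if you add 1 µl of cDNA per well. In order, I would check:

1. Pipetting and mixing. Dilute the cDNA so you add 3 to 4 µl, or premix each triplicate in one tube with 10% extra and dispense 10 µl aliquots.
2. Low copy number. If scatter grows above Cq 30, use more cDNA, keeping undiluted RT reaction within 10% of the volume.
3. Bubbles or poor sealing. Seal firmly, spin for a minute, and check volumes afterwards.

To separate these, dispense one complete mix giving a Cq near 25 into 24 wells across the plate. A standard deviation below about 0.2 points to setup or low copies. If scatter persists, check baseline and ROX settings, then send technical support the run file.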